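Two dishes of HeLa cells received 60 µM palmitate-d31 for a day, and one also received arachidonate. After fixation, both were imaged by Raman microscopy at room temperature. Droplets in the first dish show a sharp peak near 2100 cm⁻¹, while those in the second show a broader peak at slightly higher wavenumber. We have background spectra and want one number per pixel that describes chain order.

Each spectrum sums signals from many labeled chains. Gauche bends broaden their C–D band and move it upward, so shape reflects order while amplitude reflects quantity. Adding background b and a baseline linear in wavenumber ν gives

s(ν) = αy(ν; x) + βb(ν) + γν + δ.

Here x is meaningful only if the reference family y contains the cellular shapes. Palmitic acid-d31/oleic acid blends miss the ordered droplet shape at every tested ratio, probably because they mix incompletely. Their liquid, oleic-rich members are too disordered.

DPPC-d62, however, has ordered palmitoyl chains at room temperature, and DOPC progressively disorders them, covering nearly all cellular shapes. We therefore define x = DOPC/DPPC-d62 and measure dried mixtures from 0 to 8 in half steps, confirming uniformity.

To make y continuous, we regress slope-corrected, normalized 2000–2300 cm⁻¹ spectra on x with piecewise cubic Hermite polynomials knotted at 0, 2, 4, 6 and 8. Minimizing squared residuals with α, β ≥ 0 then gives each sufficiently bright pixel its order index. Palmitate-only droplets should approach 0, and any peaking at lower wavenumber than pure DPPC-d62 are out of range.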